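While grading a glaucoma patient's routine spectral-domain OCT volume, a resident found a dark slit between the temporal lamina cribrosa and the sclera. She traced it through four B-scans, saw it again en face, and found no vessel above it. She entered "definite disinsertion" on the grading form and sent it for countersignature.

"Definite" goes too far. Conventional OCT detects one polarization component, so birefringent sclera can make an intact laminar edge look dark, even across slices and en face. Rescan with polarization-diversity detection, which records two orthogonal signals. Find the slit in the conventional-like image, |E1 + E2|², then inspect the same slice in the polarization-independent image, |E1|² + |E2|². Filling in means artifact, while persistence without shadowing supports disinsertion. If that scan is unavailable, enter "suspected focal defect; birefringence artifact not excluded."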